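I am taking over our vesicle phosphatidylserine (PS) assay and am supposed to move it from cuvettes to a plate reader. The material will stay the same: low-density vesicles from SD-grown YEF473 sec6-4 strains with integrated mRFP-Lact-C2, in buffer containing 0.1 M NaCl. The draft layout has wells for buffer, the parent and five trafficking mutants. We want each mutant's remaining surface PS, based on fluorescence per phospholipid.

Buffer wells won't give me the true zero. Vesicles from SD-grown cho1Δ cells have no PS, yet carry about two-thirds of the parent's signal, and changing instruments won't remove that. A mutant down by a third could have lost everything. YPDA shrinks this background to a quarter or a fifth, so I'll switch if our strains survive 2 h at 37°C in it. Either way, I'll plate cho1Δ vesicles for each medium, using 1 mM ethanolamine in all cultures if needed, and compare mutants only once the parent consistently reads well above them.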